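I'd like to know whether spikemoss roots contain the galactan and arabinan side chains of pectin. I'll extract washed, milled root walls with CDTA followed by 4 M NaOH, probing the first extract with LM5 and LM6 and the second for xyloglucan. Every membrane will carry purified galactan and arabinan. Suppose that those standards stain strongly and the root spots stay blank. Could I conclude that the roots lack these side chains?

Most people would first suspect inactive antibodies, but strongly stained standards would rule that out. What concerns me is the step from one extract to a whole tissue. A negative assay speaks only for what dissolved, and a solvent that frees a polymer from one organism may leave it behind in another. Purified standards never face that hurdle.

Here CDTA alone would be speaking for the root, so you could report side chains missing while they sit in the next tube. In the spikemosses examined, pectin epitopes come out mainly with NaOH. Nobody knows why, and the evidence is strongest for one species, but blank CDTA spots certainly couldn't establish absence.

Put LM5 and LM6 on the NaOH extract as your priority. Check for homogalacturonan there too, with LM19 and JIM5. Don't exclude JIM5 on the grounds that alkali strips methyl esters, since it still gives a signal after 4 M NaOH. If both extracts are blank, measure sugars in the starting walls, both extracts and the residue, and immunolabel root sections before calling either side chain scarce.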